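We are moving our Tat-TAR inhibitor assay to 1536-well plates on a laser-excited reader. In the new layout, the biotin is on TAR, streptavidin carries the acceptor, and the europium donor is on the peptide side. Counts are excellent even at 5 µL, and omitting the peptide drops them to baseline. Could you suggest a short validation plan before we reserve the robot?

Spend your first plate on specificity. Tat-TAR can give a largely nonspecific signal with biotin on either partner, whether streptavidin carries the donor or the acceptor. Clustering on its four binding sites is a possible but unproven explanation. A better reader will not fix this, and omitting peptide does not show that an inhibitor could lower the signal.

Measure the 665/615 nm ratio with biotinylated bulge-deleted TAR, and separately with labeled arginine-substituted peptide. Both should approach baseline, although the RNA mutant may retain a little signal. Add unlabeled wild-type and mutant partners to other wells, from tenfold excess upward. Only the wild types should compete.

Keep your layout if it passes. Otherwise, switch to N-terminally FLAG-tagged Tat peptide and a 5′-Cy5 hairpin of about 31 nucleotides, near 50 nM each. Incubate with competitor for 30 minutes, add 2.5 nM europium anti-FLAG, and read 30 minutes later. Expect fewer counts but much better displacement.

Repeat the controls at 5 µL, and reserve the robot once Z′ between uninhibited and competitor-treated wells exceeds 0.5.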